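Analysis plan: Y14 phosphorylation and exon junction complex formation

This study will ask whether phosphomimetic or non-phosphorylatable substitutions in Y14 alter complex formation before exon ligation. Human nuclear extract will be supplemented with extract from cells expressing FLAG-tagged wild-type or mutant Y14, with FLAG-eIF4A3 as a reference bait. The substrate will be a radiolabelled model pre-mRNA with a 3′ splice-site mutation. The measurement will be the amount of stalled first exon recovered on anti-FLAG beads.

Stable deposition will be scored in 1% Empigen BB without crosslinking. Wild-type Y14 and eIF4A3 both retain RNA bearing a deposition site under these conditions. Mild buffer alone would inflate the reference, since there eIF4A3, unlike Y14, also recovers stalled RNA lacking the site. UV makes little difference and will be omitted.

1. Each bait will be present throughout a two-hour splicing reaction, as later addition on ice does not work. Tag-only extract will provide the background.

2. Each bait will also be tested on a stalled substrate with a 15-nucleotide first exon, which lacks the site 20–24 nucleotides upstream of the junction.

3. Every reaction will be halved. One half will be bound and washed in 20 mM HEPES-KOH pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% sodium deoxycholate. The other will receive the same buffer plus 1% Empigen during binding and every wash.

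4. Each whole pulldown will be run beside 12% of its own input. First-exon recovery will be calculated as (pulldown − tag-only background) ÷ input signal × 0.12, which allows for differences in first-step splicing.

5. A run will be accepted when both wild-type baits recover the full exon in Empigen and neither recovers the short one. A short-exon band with eIF4A3 in mild buffer is expected.

6. Mutants will be compared with wild-type Y14 within each buffer. If, as seems likely, detergent resistance comes from MAGOH–Y14 locking ATP-bound eIF4A3 onto RNA, a substitution that weakens the lock could allow assembly yet lose its band in Empigen.

A mutant with normal recovery in Empigen will be reported as supporting stable deposition. One with site-dependent recovery only in mild buffer will be reported as forming a detergent-sensitive association. Only a well-expressed mutant with reduced recovery in both buffers will be classed as defective in incorporation.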